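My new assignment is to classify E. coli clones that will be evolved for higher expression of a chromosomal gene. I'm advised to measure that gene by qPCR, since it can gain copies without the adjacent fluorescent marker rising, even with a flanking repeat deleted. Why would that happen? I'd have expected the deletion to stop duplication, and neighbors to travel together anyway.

Deleting the repeat removes the frequent route, but rarer duplications need little or no homology. A neighbor comes along only if it lies inside the segment, so these duplications probably end before the marker. The hidden amplification itself does occur, at galK in galactose-selected E. coli, and I'll treat it as possible at other loci.

I'll compare candidate, sibling and ancestor by efficiency-corrected qPCR of the selected gene against a distant reference, and sequence the promoter. Only ancestral dosage plus a promoter change will earn a single-copy promoter call.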